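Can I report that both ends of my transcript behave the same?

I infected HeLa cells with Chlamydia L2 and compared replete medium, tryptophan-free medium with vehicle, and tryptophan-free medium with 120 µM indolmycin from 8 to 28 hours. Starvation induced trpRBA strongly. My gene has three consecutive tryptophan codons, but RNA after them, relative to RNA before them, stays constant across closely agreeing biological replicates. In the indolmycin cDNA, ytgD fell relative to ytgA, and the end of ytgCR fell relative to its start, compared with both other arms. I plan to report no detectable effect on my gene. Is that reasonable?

A flat downstream-to-upstream ratio is informative only when the treatment was able to cause downstream transcript loss, or polarity, in a responsive gene. Yours was, so go ahead.

The trouble comes when someone uses tryptophan-free medium alone and takes trpRBA induction or persistence as proof of sufficient starvation. That medium can raise trpRBA about 100-fold and yield aberrant bacteria while leaving the ytgCR ratio unchanged. The likely explanation, which has not been directly measured, is that repression lifts well before charged tRNA becomes severely depleted.

You blocked tRNA charging, and the same cDNA shows polarity both across the ytg operon and inside ytgCR. There is no reason to repeat the experiment with a harsher treatment. Finish the ordinary analysis:

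1. Confirm that both amplicons lie within your gene, on either side of the codons, and that primer efficiencies are 95–105%.
2. Average the technical replicates and calculate 2^(Ct5′ − Ct3′) for each biological replicate.
3. Compare indolmycin with replete medium and with vehicle. Do the statistics on the Ct differences, then convert to a fold change with a confidence interval, so readers can see how large an effect you could have missed.
4. Plot both ytg ratios alongside your gene. Show their change from the controls, since ytgD is normally at least fivefold below ytgA anyway.
5. State the dose, medium and treatment window with your conclusion.

You could write, "No polarity was detected in this gene under indolmycin treatment that produced polarity within ytgCR in the same samples."

That outcome is biologically plausible, because three consecutive tryptophan codons do not guarantee polarity even under severe starvation. Few genes have been examined and no severity threshold is known, so keep the claim tied to your conditions. Within those conditions, you have a sound negative result.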